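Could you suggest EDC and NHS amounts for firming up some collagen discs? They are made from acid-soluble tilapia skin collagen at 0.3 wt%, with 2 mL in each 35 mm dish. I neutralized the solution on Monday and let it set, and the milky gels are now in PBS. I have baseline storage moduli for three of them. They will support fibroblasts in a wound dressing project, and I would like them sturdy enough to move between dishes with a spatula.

An ordinary crosslinking soak, with NHS:EDC at about 0.5, suits this job.

That ratio causes trouble when EDC and NHS must turn dissolved, acidic collagen into a clear gel of predictable stiffness. There, fibrils are suppressed, chemical crosslinks create the network, and a ratio of 0.1 gives better control. Your collagen was neutralized and set on Monday. It already has a fibrillar network that only needs reinforcing, so neither that ratio nor its accompanying dose range carries over.

1. Prepare 50 mM MES buffer at pH 5.5. Avoid Tris, glycine and acetate, which interfere with the coupling.
2. Soak the discs in two changes of this buffer for 30 minutes each to replace the PBS, since phosphate shortens the working life of EDC.
3. Immediately before use, dissolve EDC to 30 mM and NHS to 15 mM in the same buffer. For 20 mL, that is 115 mg of EDC hydrochloride and 34.5 mg of NHS. Sterilize the solution by filtration.
4. Cover each disc with 4 mL and rock gently for four hours at room temperature. Keep them out of the incubator, because untreated fish collagen tolerates heat less well than mammalian collagen. Leave a few discs in MES alone as controls.
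5. Remove the solution and soak for two hours in 0.1 M disodium hydrogen phosphate to hydrolyze the remaining active esters.
6. Wash thoroughly in several changes of sterile PBS, then equilibrate in culture medium before seeding.
7. Measure treated and control discs with your baseline rheometer settings. Record their diameter and thickness in case they have shrunk, and try transferring one with the spatula.

The final modulus depends on your collagen lot and how the fibrils formed, so let that handling test decide. If the discs still tear, repeat the soak with fresh reagents or cast the next batch with more collagen.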